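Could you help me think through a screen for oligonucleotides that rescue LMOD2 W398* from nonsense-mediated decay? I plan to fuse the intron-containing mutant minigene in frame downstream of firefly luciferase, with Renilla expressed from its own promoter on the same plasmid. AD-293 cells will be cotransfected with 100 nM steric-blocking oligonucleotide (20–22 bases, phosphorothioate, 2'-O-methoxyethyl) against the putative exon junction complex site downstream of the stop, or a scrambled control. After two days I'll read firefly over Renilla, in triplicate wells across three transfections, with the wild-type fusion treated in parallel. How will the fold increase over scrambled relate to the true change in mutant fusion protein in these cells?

The useful feature of your design is that firefly is part of the protein you want to measure. Each ribosome reaching W398* makes one truncated fusion carrying one luciferase. Protecting the message gives you more of that same protein, so its light output per molecule and its stability should cancel in the comparison with scrambled.

An oligonucleotide could still move the ratio without changing the fusion, for example by lowering Renilla. To fake a twofold rescue, it would have to halve Renilla selectively. General effects on delivery or viability largely cancel because both reporters share a plasmid and the scrambled control shares the chemistry and dose. A sequence-specific effect on Renilla or luciferase activity should also appear with your wild-type fusion, and the raw readings would help identify it.

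Binding near the exon junction could also disturb splicing. However, your stop lies upstream, so a transcript with altered downstream splicing still encodes the same truncated fusion if it is translated. That would affect your explanation of a hit, and is worth an RT-PCR on the winners, but firefly would still count the protein made.

You should therefore expect the fold increase to track the true change in mutant fusion protein approximately one to one, provided readings are above background and within the linear range. A twofold rise with steady Renilla and little change in wild type means about twice as much truncated fusion. That is an average over the transfected cells, and it does not imply restoration of full-length LMOD2.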